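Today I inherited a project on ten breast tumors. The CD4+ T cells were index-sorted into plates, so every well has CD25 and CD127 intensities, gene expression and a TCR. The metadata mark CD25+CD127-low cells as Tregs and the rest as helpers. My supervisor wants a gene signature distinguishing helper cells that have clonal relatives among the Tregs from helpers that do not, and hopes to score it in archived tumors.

The signature depends on which cells I call helpers, and that label currently includes CD25+CD127+ cells. In breast tumors these can be activated Treg-like cells despite their CD127, and they can take part in much of the sharing with Tregs. Selecting helpers with Treg relatives could therefore select mainly them. I would rediscover the tumor Treg program and present it as a property of helpers.

Before any differential expression, I need to do the following.

1. I will rebuild the labels from the index files as CD25-negative regardless of CD127, CD25+CD127-low, and CD25+CD127+. The last group stays in the analysis as a possible intermediate, provisionally Treg-like.
2. That expectation rests on little evidence, so I will test it against both other groups in every tumor. I am looking for FOXP3, CCR8, LAYN, CTLA4 and TNFRSF18 resembling the Tregs, with IL7R present but lower than in helpers. Strong CD40LG, TCF7 and ANXA1 without that program would change my mind.
3. I will inspect the Treg gate for FOXP3-poor cells rich in CXCL13, PDCD1 and IFNG. A match to one of those is not a secure Treg match.
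4. Per patient, I will calculate Morisita–Horn similarity for all three pairs, using 2Σab / (Σa² + Σb²) on clone frequencies a and b. I will also record clones spanning all three groups and the fraction of Tregs whose clones occur in each other group.
5. I will check doubtful matches against gate boundaries and measured sort error. Misassigning 1–3% of cells could give a large Treg clone a few apparent helper members.

Then I can compare CD25-negative helpers with and without Treg relatives within patients, keeping the original labels for a sensitivity analysis. If too few shared helpers remain, I will say that these data cannot support the signature. Even a convincing signature would not show that helpers are becoming Tregs.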